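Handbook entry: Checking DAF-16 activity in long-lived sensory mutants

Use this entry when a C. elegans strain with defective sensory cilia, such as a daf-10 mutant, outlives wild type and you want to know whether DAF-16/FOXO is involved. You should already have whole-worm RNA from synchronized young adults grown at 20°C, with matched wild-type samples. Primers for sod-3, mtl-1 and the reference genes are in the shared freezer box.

Both stocked reporters are DAF-16-induced genes, which can stay flat in daf-10 adults whose longevity largely requires daf-16.

1. Add dod-24, dod-17 and C32H11.4, because the daf-10 signature consists mainly of lowered DAF-16-repressed genes.
2. Average log2 fold changes separately for induced and repressed targets, because pooling dilutes the signal. Coherent repression alone is consistent with activation.
3. Repeat in daf-16 and daf-12 null backgrounds, because these genes have several regulators. Credit DAF-16 only if the sensory mutation's effect shrinks significantly without it.
4. Revalidate for each strain, because the evidence comes mainly from one allele.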